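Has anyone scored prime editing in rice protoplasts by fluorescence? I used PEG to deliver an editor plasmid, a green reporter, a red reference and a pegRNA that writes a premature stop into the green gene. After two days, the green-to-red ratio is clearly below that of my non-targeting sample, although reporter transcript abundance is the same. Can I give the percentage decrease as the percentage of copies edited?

Best answer: That risks an overestimate. In mammalian cells, a nickase aimed at a reporter can cut protein output with no edit and no fall in mRNA, and a non-targeting guide cannot reveal this. The size of that effect may differ in rice, so measure it. Add a matched sample containing your pegRNA and H840A nickase without reverse transcriptase. Background is one minus its normalized signal divided by the non-targeting signal. Then sequence target amplicons from the same harvest, and report the share of aligned reads bearing precisely your edit as the efficiency.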